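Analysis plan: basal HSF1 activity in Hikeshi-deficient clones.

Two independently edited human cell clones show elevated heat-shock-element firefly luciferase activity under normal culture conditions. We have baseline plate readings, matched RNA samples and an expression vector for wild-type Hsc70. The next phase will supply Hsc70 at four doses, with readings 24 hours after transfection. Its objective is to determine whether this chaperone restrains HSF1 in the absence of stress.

A simple regression of light on wild-type Hsc70 dose could label a repressor as an activator. Without Hikeshi, the added protein remains largely cytoplasmic, apart from nuclear HSF1 but beside its client luciferase. We therefore anticipate a positive slope for that vector.

The primary test will instead use Hsc70 fused to a classical nuclear localization signal, which bypasses Hikeshi. Hikeshi re-expression will provide a second rescue. Untargeted and export-tagged Hsc70 will be dose-matched controls, with localization verified by microscopy.

The endpoint will be reporter light divided by light from the same luciferase expressed constitutively in parallel wells at that dose. We will declare repression only if HSPA1A, DNAJB1 and HSPH1 transcripts also decline, with their HSF1 dependence verified by knockdown.

Support for the anticipated increase comes from one cell type, and its mechanism is unproven. We will therefore measure treated-to-untreated light ratios for constitutive cytoplasmic and nuclear luciferase after two hours in 25 μg/ml cycloheximide. If added chaperone increases light and retention while transcripts hold steady, we will infer stabilization. Increased transcripts will prompt investigation of true activation.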